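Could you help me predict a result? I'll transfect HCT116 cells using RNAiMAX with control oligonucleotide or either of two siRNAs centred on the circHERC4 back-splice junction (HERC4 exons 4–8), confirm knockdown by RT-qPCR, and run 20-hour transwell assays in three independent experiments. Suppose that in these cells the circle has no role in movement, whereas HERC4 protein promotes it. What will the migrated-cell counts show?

Let's draw the two RNAs. Knockdown with siRNA was developed for linear messages, and it relies on the target being accessible in the cytoplasm and having a sequence that other transcripts lack. An exonic circle is generally cytoplasmic, and Argonaute needs no free end to cut it. This one shares its exons with HERC4 mRNA, but the join from exon 8 back to exon 4 is unique, and that is where we are aiming.

Could we still knock down the linear message, lose HERC4 protein and wrongly credit the circle? With a centred siRNA, the mRNA offers only about ten matching bases at either exon boundary. Efficient cleavage needs pairing through the seed and across the centre of the guide, so half a site is a poor substrate. The neighbouring exon would have to continue the match for several more bases by chance, which is unlikely and easy to check by alignment.

We could also get microRNA-like repression through the seed. In HERC4, though, these sites lie in coding sequence, where such repression is usually weak. Effects on unrelated migration genes are possible, but nothing here makes them the expected outcome.

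So we predict that both siRNAs will lower the circle while leaving HERC4 mRNA and protein essentially intact, and that migrated-cell counts at 20 hours will be about the same as with the control oligonucleotide. Adding a primer pair outside exons 4–8 to the RT-qPCR would confirm that the linear message was spared.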